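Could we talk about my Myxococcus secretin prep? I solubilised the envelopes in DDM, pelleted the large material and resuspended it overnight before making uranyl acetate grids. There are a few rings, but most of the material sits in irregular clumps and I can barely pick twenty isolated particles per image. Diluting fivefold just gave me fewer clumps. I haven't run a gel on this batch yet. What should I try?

My best bet is that pelleting packed the rings into aggregates that never redispersed. Getting fewer clumps on dilution suggests they already exist in the tube. Next time, avoid a hard pellet by loading the clarified extract onto a 10 to 40% sucrose gradient containing 0.03 to 0.05% DDM, or collecting it on a 60% cushion. Try about 100,000 g for four hours, keep every fraction, and remove the sucrose before staining.

First, though, run that gel, because the clumps may not be secretin. Spin an aliquot at 16,000 g for ten minutes, compare supernatant and pellet, and make a grid from the supernatant, which may already be usable. Many secretins remain multimeric in SDS, so include the stacking gel when you look, and use a PilQ blot or mass spectrometry if the identity is unclear. Plenty of secretin in the pellet means aggregation or incomplete extraction, while little anywhere means you need better enrichment.

Incomplete extraction is the next likeliest cause, since DDM is often poor at dissolving outer membrane and secretins can stay anchored to peptidoglycan. Vesicles or sheets at the clump edges would point that way. Treat the envelopes with 0.2 mg/mL lysozyme and a nuclease, then compare 1% DDM with 1% Zwittergent 3-14 or 2% Elugent, each with 300 mM NaCl. You can try the same treatments on 20 µL portions of this batch. Check that your resuspension buffer contained detergent too.

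If OmpA-like proteins dominate the gel, some clumps may be wall fragments holding them together. Lysozyme may reach these better after solubilisation, so try 0.5 mg/mL with 5 mM EDTA on a portion for 15 minutes at 37 °C, and see whether those bands now stay in the supernatant of a high-speed spin.

If the gel looks good and the clumps don't spin out, suspect the staining. Uranyl acetate is acidic and precipitates with phosphate, so use HEPES or Tris, wash the freshly glow-discharged grid on two drops of water, and compare with 2% ammonium molybdate at pH 7.

Even twenty isolated particles per image gives you 2,000 from a hundred images, enough for initial 2D classes while you improve the prep.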